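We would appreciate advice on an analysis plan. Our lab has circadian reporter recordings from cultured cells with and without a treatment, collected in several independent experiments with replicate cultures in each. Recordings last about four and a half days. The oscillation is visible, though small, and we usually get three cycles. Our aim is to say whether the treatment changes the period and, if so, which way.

Build your plan around whether the answer survives a change of estimator. Small oscillations may change shape from day to day, shifting some features forward and others back. Over three cycles, this can make identical data support both a faster and a slower clock. Statistical significance cannot expose a bias that your cultures share.

Begin by cleaning out spikes and discarding the initial 12 hours. Detrend with a centered 24-hour moving average, then smooth across three hours. Fix a common window of 24 to 96 hours, which your 108 hours just allow.

Next, return to the raw data to assess rhythmicity. After removing an exponential trend, ask whether the circadian peak in the spectrum rises significantly above a background proportional to 1/frequency². Give each group's pass rate. If controls scarcely cycle, their period is an unreliable baseline.

Now comes the part that matters most. For every culture, estimate τ by fitting A·exp(−kt)·cos(2πt/τ + φ), and obtain four more estimates from the mean intervals between successive peaks, troughs, ascending mean-crossings and descending mean-crossings. Carry all five forward separately. Another sinusoidal fitting program would add little, as it assumes much the same shape.

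Plot each culture's coefficient of variation across the five (standard deviation divided by mean) by group. Values near a tenth suggest substantial method dependence, although no cutoff has been validated.

Then compare group means for each estimator with 10,000 label permutations restricted to within experiments, and apply Bonferroni's correction.

Finally, present the five effects together. When they share a direction, state it with the range of sizes, whether or not all are significant. Describe an isolated effect as tentative. When significant effects contradict each other, conclude that no consistent change could be established, and explain why.

This precaution rests on limited evidence that identifies no winning estimator. Longer recordings or a second reporter will let you test your conclusion.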